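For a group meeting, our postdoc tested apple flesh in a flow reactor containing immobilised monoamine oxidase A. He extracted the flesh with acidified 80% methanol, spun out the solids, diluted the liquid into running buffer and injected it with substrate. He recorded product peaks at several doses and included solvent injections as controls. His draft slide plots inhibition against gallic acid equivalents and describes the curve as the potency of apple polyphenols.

The curve describes the whole extract, and he could simply relabel it that way. Crediting polyphenols takes more work, because this preparation can carry thaumatin-like protein, whose isolated fraction inhibits the enzyme. Neither immobilisation nor solvent controls exclude that contribution.

He should first examine extract from 20–35 mg of flesh by reducing 15% SDS-PAGE, with a sample buffer lane. The expected Coomassie band lies near 33 kDa.

The decisive step is separation. He can pass 1 mL through a 120 mL Superdex 75 column in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl, saving protein near 0.6 column volumes and phenolics near 0.9 and 1.3. Injecting 1 mL of 1 M NaOH frees a final pool, which needs immediate neutralisation. Once the phenolic pools show no band and have been requantified, he should run every fraction and the crude extract through the reactor against matching buffers, expressing protein potency in protein units.

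This behaviour is documented for just one cultivar, and bound phenolics might explain some of the protein fraction's effect.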